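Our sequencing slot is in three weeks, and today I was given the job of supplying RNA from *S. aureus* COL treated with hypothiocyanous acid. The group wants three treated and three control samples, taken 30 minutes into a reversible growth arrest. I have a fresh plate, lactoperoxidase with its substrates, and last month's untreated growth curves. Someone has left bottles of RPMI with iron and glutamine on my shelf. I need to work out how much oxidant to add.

The medium is the decision that matters most. Those bottles are tempting, since RPMI offers little reduced thiol to use up HOSCN. Yet COL is more sensitive in LB, where I can expect about an hour's arrest near 135 µM and about two near 250 µM. In RPMI, that whole range would probably leave growth almost untouched, and my enzyme-made stock will be too dilute to go much higher. I will make LB.

On the day, I will run the lactoperoxidase reaction, filter away the enzyme, and measure how much 2-nitro-5-thiobenzoate the product bleaches. With our 1 cm cuvettes, ΔA412 times the dilution factor, divided by (2 × 14,150), gives me mol/L.

I need three separately started cultures, each split when its OD540 reaches 0.5. More cells would clear the oxidant faster, so the pilot and the real harvest must start at the same density. Each set gets single additions of about 0, 95, 135, 175, and 250 µM, with buffer making up the volume differences. I will keep reading for four hours, because stopping at two could make a recoverable arrest look permanent.

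I want a dose that still has the cells stalled at 30 minutes and later lets them regain their normal rate. That will probably be 175 µM. A recovering curve could conceal some death, so I will plate before dosing and at harvest, and reject any dose that lowers the count. Then I will probe a Northern blot for the reductase transcript *merA*. Induction on the order of 30-fold would reassure me, and should correspond to roughly 100-fold in the sequencing data.

Should the group insist on host-like conditions, I will first try 250 µM from one preparation in both media. If only LB stalls, the medium is responsible, and if neither does, I will recheck the stock. Steady growth in RPMI would not prove that the genes are unresponsive.

The basis of this difference is unsettled and the evidence is narrow, so any change of strain, density, medium, or oxidant means a new titration.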